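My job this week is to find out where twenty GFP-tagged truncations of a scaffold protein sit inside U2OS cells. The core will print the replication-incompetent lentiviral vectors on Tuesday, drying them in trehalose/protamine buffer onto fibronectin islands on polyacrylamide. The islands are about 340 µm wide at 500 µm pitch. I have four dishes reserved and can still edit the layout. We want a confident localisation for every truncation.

I must seed straight onto the unrinsed print and leave the cells in the medium they arrive in. My instinct is to wash away loose vector first and floating cells later, but both washes can increase cross-contamination. The vector seems to remain mostly on the surface and transduce cells that settle there. With only about 160 µm between islands, a rinse might push vector or weakly attached cells onto a neighbour. I could then mistake two constructs for one protein with variable localisation.

My sequence will be as follows.

1. I will request duplicates and vector-free islands, with nuclear and membrane controls side by side so that strays are obvious.
2. I will collect the dishes on ice and seed on Tuesday itself. Freezing them would substantially reduce transduction.
3. I will gently add cells in complete medium to the dry surface at about 40% confluence.
4. I will leave the dishes untouched for 30 minutes at room temperature.
5. I will move them smoothly to 37 °C and 5% CO₂ without changing the medium. The repellent gel will restrict growth to the islands.
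6. I will image on Thursday or Friday, before overgrowth becomes a risk. By then I can safely change to imaging buffer.
7. I will estimate contamination as fluorescent cells divided by all cells on vector-free islands, then score localisation and check that duplicates agree.

The case against rinsing is only a qualitative observation from one group using HEK293 cells, and its explanation has not been tested. Because I am changing cell type, I will rinse two of Tuesday's dishes and leave two unrinsed. I will adopt rinsing only if it gives cleaner blanks. If the unrinsed dishes look mixed, I will examine my pipetting, the trip to the incubator and crowding before reaching for a wash.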